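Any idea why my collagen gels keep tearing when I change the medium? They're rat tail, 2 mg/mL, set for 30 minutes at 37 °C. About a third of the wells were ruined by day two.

Most likely the medium change itself is tearing them, as 2 mg/mL collagen is very fragile. Try these in order:

1. If tears start near the tip, stop using vacuum. Tilt the plate, pipette off half to two thirds, and run warm medium slowly down the wall.
2. If gels look loose before feeding, let them set for 60 minutes. Mix on ice and check that the pH is 7.2 to 7.4, since poor neutralisation weakens them.
3. If they contain cells and pull inward from the edges, halve the cell density to reduce contraction.

Leave a few wells unchanged until day two. If those survive, handling is the cause. Should gentler changes not be enough, go up to 3 mg/mL.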